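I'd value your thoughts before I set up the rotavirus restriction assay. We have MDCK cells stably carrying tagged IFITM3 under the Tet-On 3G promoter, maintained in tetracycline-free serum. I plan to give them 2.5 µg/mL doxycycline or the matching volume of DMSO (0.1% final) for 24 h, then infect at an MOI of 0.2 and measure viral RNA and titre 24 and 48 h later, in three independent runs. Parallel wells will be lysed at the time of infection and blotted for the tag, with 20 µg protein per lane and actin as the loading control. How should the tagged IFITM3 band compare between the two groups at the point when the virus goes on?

I'd expect a strong tagged IFITM3 band with doxycycline and little or none with DMSO. The Tet-On 3G activator binds its promoter when doxycycline is present, your dose is well above what it needs, and 24 h is ample time for a small protein to accumulate.

What could narrow that gap? Leaky expression in the controls is the main candidate, but it would have to approach the induced level to spoil the comparison. This promoter has very low basal activity, and your tetracycline-free serum removes the usual source of unintended induction, so I'd expect at most a faint band on a long exposure. Any endogenous canine IFITM3 is invisible to the tag antibody, and these wells are lysed before the virus can affect anything.

So the straightforward expectation holds. When the virus goes on, the doxycycline lanes should show a clear band at roughly 15–20 kDa, assuming a small epitope tag, and the DMSO lanes should be blank or nearly so, with similar actin in both.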